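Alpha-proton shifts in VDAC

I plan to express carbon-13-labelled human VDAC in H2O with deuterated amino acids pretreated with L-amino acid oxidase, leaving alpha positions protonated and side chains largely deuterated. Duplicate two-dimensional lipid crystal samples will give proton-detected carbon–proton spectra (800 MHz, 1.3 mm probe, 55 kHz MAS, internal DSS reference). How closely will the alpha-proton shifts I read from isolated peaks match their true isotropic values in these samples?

They should match closely, to within roughly 0.02–0.05 ppm for isolated peaks with good signal-to-noise.

Spinning at 55 kHz does leave some proton–proton dipolar broadening, but side-chain deuteration removes many of the alpha protons' strongest coupling partners. The remaining couplings mainly widen the lines and barely move their centres. Linewidths might be roughly 0.1–0.3 ppm (80–240 Hz at 800 MHz), and an isolated peak can be located to a small fraction of its width. Faster spinning would mostly help with crowded regions. Internal DSS takes care of referencing, so you can read the peak centres as the isotropic shifts and use the duplicates to estimate precision.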